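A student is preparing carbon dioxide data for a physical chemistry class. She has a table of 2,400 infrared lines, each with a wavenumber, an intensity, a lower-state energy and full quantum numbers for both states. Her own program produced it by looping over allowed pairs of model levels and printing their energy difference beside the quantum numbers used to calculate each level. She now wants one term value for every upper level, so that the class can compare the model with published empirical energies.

Group the lines directly by their full upper-state labels. The way this table was made shows why that is sound.

A line connects a lower level of energy E″ with an upper level of energy E′, so its wavenumber is ν = E′ − E″. Each line therefore supplies a term value T = E″ + ν, and all lines reaching one level supply the same value.

Grouping fails when a label points to a different level from the one that produced the position. Rotational energy is approximately BJ(J + 1), where B is the rotational constant, so levels J and J − 1 are separated by 2BJ. A line labelled one unit too high in J falls about that far below its group's true energy. This can happen in a compiled database, where a P/Q/R letter may be wrong although the position, intensity and lower state match the parent list. Such lines must be identified by those intact quantities and relabelled before grouping.

Here, however, the program printed the very quantum numbers from which it calculated each energy. Upper J was never recovered from a branch letter or copied through another compilation. The table is itself the parent list, so there is nothing to trace back.

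The calculation is the usual one:

1. Collect lines with the same upper vibrational state, J and parity.
2. Calculate T = E″ + ν for each line, with both quantities in cm⁻¹.
3. For a group of n lines, take E′ = ΣT/n. Its members should differ only by rounding.
4. Put the model and empirical energies on the same zero, and join them on their full labels, with no energy window.
5. Report model minus empirical energy, listing unmatched levels separately.

The class can read these differences as a test of the model, within the uncertainties of the empirical energies.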